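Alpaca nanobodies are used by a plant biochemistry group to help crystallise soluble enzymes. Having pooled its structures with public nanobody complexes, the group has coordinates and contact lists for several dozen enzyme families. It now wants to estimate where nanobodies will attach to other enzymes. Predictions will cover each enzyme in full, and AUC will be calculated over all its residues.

A contact list is the outcome of folding followed by binding. Folding packs mainly hydrophobic residues inside and leaves most charged ones outside. A nanobody then picks a patch from that already sorted exterior. Contact residues thus inherit a surface composition before any binding preference acts.

A likelihood ratio should compare the classes that will actually be scored. Here the negatives include the core, so the denominator must include it too: L(a) = log[p(a | contact)/p(a | any non-contact residue)], estimated with pseudocounts for each amino acid a.

Since binding involves patches, pool the evidence as S = Σ(1 − 0.8d/k)L over residues at Cα distance d within radius k. Start near 22 Å and tune k within training folds.

Restricting the denominator to exposed residues would cancel most of folding's contribution. Adding exposure back is unlikely to restore it fully, probably because S describes regional composition that geometry does not capture.

Support for this comes from antibody complexes generally, and transfer to nanobodies is uncertain. Check both backgrounds on the same homology-split folds.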